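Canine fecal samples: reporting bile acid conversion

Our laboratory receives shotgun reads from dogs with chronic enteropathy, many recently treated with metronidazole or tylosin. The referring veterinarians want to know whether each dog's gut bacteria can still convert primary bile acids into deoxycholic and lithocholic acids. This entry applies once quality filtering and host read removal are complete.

1. Search diverse Bai references, including uncultured Oscillospiraceae and canine carriers, because narrow panels miss producers. Keep thresholds strict, since loose ones admit baiE-like genes outside complete operons.
2. Let baiE determine the report. Finding baiG or baiI adds confidence, but their absence cannot exclude production.
3. Never report capacity from baiA, baiB, baiCD, baiF and baiH alone. Even together, they occur in nonproducing communities, probably as homologs.
4. Compare some reports with fecal bile acids, because the rule comes from sparse human data.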